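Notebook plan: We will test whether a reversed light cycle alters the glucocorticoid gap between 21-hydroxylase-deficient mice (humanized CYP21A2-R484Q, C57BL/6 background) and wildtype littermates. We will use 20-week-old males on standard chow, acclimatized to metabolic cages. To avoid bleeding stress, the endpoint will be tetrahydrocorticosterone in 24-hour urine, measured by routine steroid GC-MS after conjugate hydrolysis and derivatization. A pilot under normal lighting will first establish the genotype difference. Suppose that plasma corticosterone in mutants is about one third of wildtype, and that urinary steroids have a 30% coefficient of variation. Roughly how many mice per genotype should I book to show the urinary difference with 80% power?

Start with the arithmetic, and then check what it assumes. A 30% coefficient of variation is a standard deviation of about 0.29 on the natural log scale, and a threefold difference is 1.10. The groups would be 3.7 standard deviations apart, so three or four mice each would suffice, provided the urinary compound follows plasma corticosterone.

Now follow both genotypes from birth to the collection tube. They share mothers, age, sex and food, so those need no further attention. Mutants may lose more salt and water, but total daily excretion allows for urine volume. Metabolic cages may provoke a larger hormone response in wildtypes, though acclimatization already limits that.

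Both groups also have a mouse liver, and this matters more. Tetrahydrocorticosterone appears on routine panels because humans excrete corticosteroids largely as tetrahydro conjugates. Mice rely heavily on other routes, including reduction at carbon 20, further hydroxylation and oxidation to acids, and much leaves in the faeces. Your compound could therefore lie near or below the quantification limit in both genotypes. Hydrolysis cannot release what was never made, and a spiked standard would still look perfect. Mutants also accumulate precursors whose products could interfere with a tiny peak. More mice would fix neither problem.

Corticosterone itself is measurable in mouse urine by a sensitive method, which still avoids bleeding, and chromatography can separate it from those precursors. Its urinary ratio need not equal the plasma ratio, so leave some room. At your assumed variation, eight mice per group give 80% power for about a 1.6-fold difference at two-sided 5% significance.

Book eight mice per genotype, and change the endpoint to 24-hour urinary free corticosterone by LC-MS/MS. I think there is a substantial risk that tetrahydrocorticosterone would miss the difference at any practical group size, although that is unproven in these animals. I am reasonably confident that eight will suffice for corticosterone under normal lighting.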